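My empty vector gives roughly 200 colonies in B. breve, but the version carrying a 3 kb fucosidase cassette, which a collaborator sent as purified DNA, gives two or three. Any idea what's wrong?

My best bet is restriction. If you used the collaborator's plasmid directly, it may carry different methylation from your empty vector, and B. breve can be very sensitive to that. Ask which host they used, since DNA from another Bifidobacterium strain, even another B. breve, may be unprotected in yours and can sometimes do worse than unmethylated DNA. The extra 3 kb may also contain sites your strain cuts. Size alone wouldn't usually cost you a hundredfold.

First, screen the colonies you have, because one correct clone may be all you need. Check by PCR, then sequence the whole plasmid, since rare survivors can carry deletions. Meanwhile, put the construct into the E. coli host you use for the empty vector, prepare both side by side, and check them on a gel. Electroporate equimolar amounts into one batch of cells. If the gap closes, the cause was the original host's methylation or a poor prep, such as degraded, salty or overestimated DNA.

If the gap remains, suspect sites within the cassette. Try both plasmids from dam/dcm negative E. coli if you haven't already, since ordinary cloning strains add their own methylation. Compare the cassette's sequence with your strain's restriction motifs, using REBASE if the strain is listed. You can remove the sites with synonymous changes or prepare the plasmid in E. coli expressing the matching methyltransferases. A useful test is to reisolate intact plasmid from one of your own transformants and put it back into the parent alongside empty vector isolated the same way. Similar counts point strongly to restriction.

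The other real possibility is that expression is toxic, particularly with a strong promoter or a secreted enzyme. Suspect this if transformants grow slowly, keep acquiring insert mutations, or remain scarce even with DNA from your own strain. A promoterless version that transforms well would support it, and the fix is a weaker or inducible promoter or a lower-copy vector.

For the next attempt, use 1 to 3 µg of well-desalted DNA, recover anaerobically for three hours, and plate everything from several cuvettes. Leave the plates for four or five days to catch slow growers. Also confirm that the collaborator used exactly your backbone, since a different replicon or marker could explain the whole difference.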